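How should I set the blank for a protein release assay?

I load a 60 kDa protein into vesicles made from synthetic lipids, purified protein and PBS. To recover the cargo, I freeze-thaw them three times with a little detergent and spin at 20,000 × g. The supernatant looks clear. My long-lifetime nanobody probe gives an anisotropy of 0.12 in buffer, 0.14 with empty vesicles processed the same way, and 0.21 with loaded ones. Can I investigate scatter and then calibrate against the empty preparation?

Yes, go ahead in that order. If you had broken open cells, the first suspect for a raised blank would be soluble DNA and RNA. They remain after centrifugation and can slow a probe enough to imitate binding, so you would digest them with a nuclease before examining the optics. Your vesicles contain only synthetic lipid, purified protein and buffer, which leaves no meaningful source of nucleic acid.

Small vesicles can survive that spin, and the light they scatter is strongly polarized. Read the empty preparation without probe, subtract its parallel and perpendicular intensities from the corresponding sample intensities, and recalculate anisotropy. If some offset persists, use an irrelevant nanobody with the same dye to check for sticking to lipid or detergent, and subtract that control from your readings.

Next, spike known amounts of cargo into the processed empty preparation. Hold lipid and detergent constant, and stay below probe saturation. Your detection limit is 3.3σ/slope, with σ the standard deviation of replicate cargo-free blanks.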